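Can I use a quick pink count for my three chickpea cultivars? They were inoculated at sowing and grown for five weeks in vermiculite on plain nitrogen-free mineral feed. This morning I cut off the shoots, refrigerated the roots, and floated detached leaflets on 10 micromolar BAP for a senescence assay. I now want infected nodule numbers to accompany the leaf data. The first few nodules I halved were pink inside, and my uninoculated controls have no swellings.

Best answer: Yes, the usual count is suitable. Your BAP went only onto leaflets that were already detached, so it cannot have affected anything growing on the roots.

The time to worry is when chickpea plants have been growing with added cytokinin. After roughly three to four weeks, they can bear pseudonodules that are pink inside although rhizobia are absent. In that setting you would section and stain the structures, whatever their colour, and look for infected cells. Your nodules all developed on plain mineral feed, and that concern does not undermine colour scoring of untreated roots.

Wash the roots and finish while they are fresh. Count the nodules on each plant, halve them, and record the pink ones, keeping separate tallies for pale, green or decayed ones. Use consistent lighting and, if possible, hide the cultivar labels while you score. Then match each plant's count to its leaf data. State in your methods that infection was judged by interior colour, and avoid presenting the number as a fixation rate.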